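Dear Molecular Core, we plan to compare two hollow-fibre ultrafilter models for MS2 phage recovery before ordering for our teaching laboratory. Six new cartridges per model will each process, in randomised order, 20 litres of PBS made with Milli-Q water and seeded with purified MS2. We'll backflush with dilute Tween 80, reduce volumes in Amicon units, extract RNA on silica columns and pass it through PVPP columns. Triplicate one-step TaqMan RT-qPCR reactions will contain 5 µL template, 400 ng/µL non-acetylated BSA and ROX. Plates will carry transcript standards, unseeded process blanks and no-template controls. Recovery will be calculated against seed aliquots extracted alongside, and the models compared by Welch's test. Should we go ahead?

The recovery figure covers the whole chain from cartridge to PCR, so I first want to know whether anything downstream could favour one model. Inhibition would escape both the transcript standards and the blanks, since the standards never meet the concentrate and the blanks have no signal to suppress. However, PBS made with Milli-Q water supplies essentially no humic material or other environmental inhibitors. Tween 80 can accumulate in Amicon units because its micelles are retained, but it starts dilute and should largely wash away during silica extraction. With PVPP and BSA as well, I see little room for inhibition that differs between models.

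Could those extra measures cause trouble themselves? PVPP columns may lose some RNA, but the seed aliquots are extracted alongside, so that loss should largely cancel. The BSA is non-acetylated, which avoids the form that inhibits PCR, and its concentration is conventional. Amicon losses will not cancel against the seed, but both models incur them, so they should lower absolute recovery without reversing the ranking.

I also wonder about counting RNA instead of infectious phage. Free RNA in a crude lysate could behave differently from intact particles on the membranes, but purified stock makes that a small concern. MS2 could also stick to the fibres in such clean buffer. That is a real part of cartridge performance, though, and the Tween backflush is there to release it. New cartridges exclude carryover, while randomised order keeps any decline in the stock from systematically penalising either model.

I am fairly confident that none of these risks would mislead your purchase, and I would go ahead as planned. The result will describe whole-process recovery of MS2 genomes from clean buffer, which is a reasonable basis for choosing a teaching cartridge.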